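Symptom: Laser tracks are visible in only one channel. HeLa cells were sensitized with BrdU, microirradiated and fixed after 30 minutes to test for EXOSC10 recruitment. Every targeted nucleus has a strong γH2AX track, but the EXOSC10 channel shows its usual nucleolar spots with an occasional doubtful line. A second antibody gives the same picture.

Endogenous EXOSC10 is so concentrated in nucleoli that genuine tracks are easily overlooked, whichever antibody you use. Release it into the nucleoplasm by treating cells with 40 nM actinomycin D for one hour before irradiation, and keep the drug in the imaging medium. Confirm in unirradiated cells that the nucleoli fade while the surrounding nucleus brightens. Keep the dose low enough to act preferentially on RNA polymerase I. Recruitment appears to require polymerase II transcription, so a high dose can suppress the very tracks you are trying to reveal.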